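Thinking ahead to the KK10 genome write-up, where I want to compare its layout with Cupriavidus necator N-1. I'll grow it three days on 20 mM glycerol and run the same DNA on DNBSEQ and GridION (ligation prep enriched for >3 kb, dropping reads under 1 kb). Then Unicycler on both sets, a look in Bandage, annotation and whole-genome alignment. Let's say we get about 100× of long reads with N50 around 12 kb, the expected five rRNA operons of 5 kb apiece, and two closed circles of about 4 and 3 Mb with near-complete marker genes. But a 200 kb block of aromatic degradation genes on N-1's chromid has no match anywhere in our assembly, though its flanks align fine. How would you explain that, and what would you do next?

The first thing to ask is whether the assembly could have lost the block. The obvious places for a misjoin are the rRNA operons, where near-identical copies can fuse or rearrange replicons. But yours are only 5 kb long, and 100× coverage with a 12 kb N50 should put roughly dozens of reads across each copy and into unique sequence on both sides. You also have two separate circles of sensible sizes. Even a misjoin would normally move 200 kb of unique sequence or leave it as another contig, and you would still find it in the alignment.

The preparation doesn't explain it either. Your size cutoffs could underrepresent a tiny plasmid, but not a region this large, and the short reads cover the same DNA. Three days on glycerol gives a new deletion very little opportunity to replace the whole population.

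Chromids, meanwhile, commonly differ between related strains by large catabolic islands, and a missing block between well-aligned flanks is just what that looks like.

So the explanation is a real difference in gene content: KK10 lacks this region. Next, document the junction with spanning long reads, and map the raw reads to N-1, expecting essentially no coverage of the block's unique sequence. Then inspect its boundaries in N-1 for integrases, tRNA genes and direct repeats, and compare other Cupriavidus genomes to work out whether N-1 gained it or KK10's lineage lost it.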